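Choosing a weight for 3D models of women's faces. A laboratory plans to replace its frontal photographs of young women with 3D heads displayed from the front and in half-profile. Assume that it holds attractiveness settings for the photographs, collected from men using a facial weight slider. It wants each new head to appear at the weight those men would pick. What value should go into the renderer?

The usual approach is to enter the photograph mean, which assumes that the chosen weight survives a change of format. For young white men's faces starting at BMI 22, it does not. Heterosexual women set two-view 3D models about 1.4 BMI units heavier than matched frontal photographs. A gap is worth anticipating when men judge women's faces, although its size and direction could differ.

1. Have one group of men adjust the same faces in both formats, in randomized blocks.
2. Calculate each man's 3D mean minus his photograph mean, and average the differences.
3. Repeat with the slider centered on another weight. Means that follow the center point toward indifference or range bias.

Keep the two formats apart in the analysis, and do not borrow the 1.4 for women's faces. If the formats agree, enter the old value. If they differ consistently, start with the old value plus your own measured difference.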